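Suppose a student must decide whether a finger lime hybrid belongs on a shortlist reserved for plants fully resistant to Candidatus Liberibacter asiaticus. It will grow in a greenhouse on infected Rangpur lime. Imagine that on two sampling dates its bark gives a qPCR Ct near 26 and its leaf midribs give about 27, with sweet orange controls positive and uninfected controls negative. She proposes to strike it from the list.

Question 1. When does positive bark mislead in such a screen?

It misleads when the signal is confined to the stem. Several Oceanian genotypes on this rootstock have positive stems but negative leaves and regrowth, and their budwood does not transmit.

Question 2. Does this hybrid fit that pattern?

It does not. Its midribs are repeatedly well within the positive range, which extends to Ct 34. Reproducibly positive leaves rule out full resistance, whatever is happening in the bark.

Question 3. What should she do?

She should strike the hybrid from the shortlist as proposed.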